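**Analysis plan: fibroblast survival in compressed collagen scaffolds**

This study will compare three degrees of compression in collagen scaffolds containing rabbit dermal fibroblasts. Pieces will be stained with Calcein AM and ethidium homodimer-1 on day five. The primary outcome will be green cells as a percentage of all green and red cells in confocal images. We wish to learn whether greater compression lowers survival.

Low scores will be interpreted only against live controls, because direct staining misses most living cells in bovine outer annulus, making healthy tissue read dead. Whether scaffolds share this failure is unsettled.

Fresh scaffolds at every compression level will be stained with and without Collagenase P pretreatment (1 mg/mL, 1 hour, 37°C). Low readings both ways will be resolved by MTT/DAPI. Healthy scaffolds should read high, and direct staining will stand if both preparations do. If only digested scaffolds do, and digested killed controls read near zero, all day-five samples will be pretreated.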